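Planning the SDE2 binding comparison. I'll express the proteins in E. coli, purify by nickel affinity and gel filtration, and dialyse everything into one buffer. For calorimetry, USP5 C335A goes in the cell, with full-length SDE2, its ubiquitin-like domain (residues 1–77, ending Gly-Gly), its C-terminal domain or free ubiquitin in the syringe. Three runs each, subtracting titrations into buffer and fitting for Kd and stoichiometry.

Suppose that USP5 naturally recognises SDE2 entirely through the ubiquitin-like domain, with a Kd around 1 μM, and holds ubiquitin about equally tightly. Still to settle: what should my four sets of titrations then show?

Let's draw what each ligand puts into the active site. Full-length SDE2 is a substrate, with an uncharged peptide bond after Gly-Gly. The isolated domain and ubiquitin are products, ending in a negatively charged carboxylate right beside residue 335.

In wild-type enzyme, the catalytic cysteine crowds and repels that carboxylate, favouring release. Alanine removes this penalty, and in USP enzymes that substitution can tighten free ubiquitin binding by tenfold or more. We would easily see such a change by calorimetry. Full-length SDE2 has no carboxylate there, so it should gain much less.

We also have USP5's additional ubiquitin sites, especially the zinc finger that recognises a free Gly-Gly tail with micromolar affinity. Ubiquitin may therefore give two phases or a stoichiometry above one. The isolated SDE2 domain might use that pocket too, whereas full-length SDE2 cannot.

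So we should not expect three matching 1 μM curves. Most likely, full-length SDE2 binds near 1 μM with roughly 1:1 stoichiometry, and the C-terminal domain gives only dilution heats. The isolated domain and ubiquitin should bind more tightly, perhaps at roughly 10–100 nM, although the size of the shift needs measuring. That gap would not show that the C-terminal domain hinders binding or that USP5 naturally prefers ubiquitin.

We should titrate both products into wild-type USP5, which has nothing to cleave provided their tags are absent or N-terminal and stable. With C335A, we should compare full-length SDE2 against a domain extended a few residues beyond Gly-Gly.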